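With a yeast splicing reporter, I might take healthy growth to mean efficient splicing. Wrong: cells carrying a weak reporter can grow on product that hardly shows on a gel, because they need so little of it.

Stress granule assays have a similar catch. In drug-treated prostate cancer cells, androgen receptor knockdown delays these RNA-protein clusters, but harsh stress erases the delay, probably by overriding the receptor's assistance. Both tests are too easily passed.

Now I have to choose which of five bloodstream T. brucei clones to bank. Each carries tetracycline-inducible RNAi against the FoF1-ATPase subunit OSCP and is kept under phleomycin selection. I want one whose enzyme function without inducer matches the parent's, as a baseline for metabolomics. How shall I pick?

I'm about to call something unimpaired, and an output that tops out early would say so despite heavy losses. ATPase is my spliced product; rich conditions for growth are my easy test. A clone with leaky RNAi could grow and hold its potential normally, spoiling my baseline.

Neither example tells me which drug to use. In these cells, blocking the enzyme's ATP supply at the ADP/ATP carrier works best: strong knockdowns shift tenfold or more with carboxyatractyloside, and only about twofold with oligomycin. Sensitivity to slight leakage is untested. I'll compare uninduced clones with the parent by resazurin, over ten threefold carboxyatractyloside doses reaching millimolar, including a four-day induced control. Then I'll check the most parent-like clone on a blue native immunoblot before banking it.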